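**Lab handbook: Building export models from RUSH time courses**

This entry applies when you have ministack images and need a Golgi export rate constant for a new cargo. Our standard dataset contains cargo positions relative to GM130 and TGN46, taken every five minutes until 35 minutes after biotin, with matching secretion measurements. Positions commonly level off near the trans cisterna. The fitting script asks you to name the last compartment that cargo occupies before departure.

1. **Extend the series to 60 minutes or more before naming that compartment.** Finish when the ER is drained but the Golgi remains measurable. Position equals Σfᵢxᵢ, each pool's fraction times its location, summed. Incoming cis cargo can therefore disguise TGN accumulation, and you would assign export to the wrong compartment.
2. **Stain galactosyltransferase too.** Late movement past this marker shows progress beyond the trans cisterna.
3. **Count immunogold at a plateau time.** Score each cisterna and the TGN in more than 15 stacks, because electron microscopy separates pools that fluorescence merges.
4. **Blot a soluble reporter bearing a furin site.** Furin resides mainly in the TGN, so fully cleaved protein in medium, with mostly intact protein in lysate, supports passage. Some furin lies downstream, so this cannot stand alone.
5. **Include the TGN when these results agree.** Otherwise, fit both routes and mark the rates as provisional. Experience in other laboratories is mixed, so repeat these checks for each new cargo and cell line.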